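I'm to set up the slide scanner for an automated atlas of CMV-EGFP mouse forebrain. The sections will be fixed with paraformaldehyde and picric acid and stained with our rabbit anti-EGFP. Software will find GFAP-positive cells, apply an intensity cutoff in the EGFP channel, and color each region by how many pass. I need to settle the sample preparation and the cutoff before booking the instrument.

The scanner can only classify what the stain reveals. With routine processing, astrocytes in this tissue are dim while many neurons are bright, so a cutoff tuned on neurons could empty my astrocyte map. Heating greatly strengthens the astrocyte signal, which makes preparation my priority. Every section gets 80°C for 15 minutes in 0.1 M Tris, pH 8.0, with 50 mM glycine before primaries. Each run also needs transgene-negative sections, equally heated and co-stained. I'll scan everything at one exposure and put the cutoff above the astrocyte signal in those negatives.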